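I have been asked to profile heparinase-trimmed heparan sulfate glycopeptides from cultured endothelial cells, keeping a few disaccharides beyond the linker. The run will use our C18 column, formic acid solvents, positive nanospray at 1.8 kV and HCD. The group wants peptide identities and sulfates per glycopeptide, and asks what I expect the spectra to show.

My first impulse is to predict that the sulfates will be gone. But that treats two very different exposures as one. A weak linkage can come through soft ionization and still fail when deliberately activated, probably because the second step delivers much more energy. Bare fragments therefore say little about the state of their parent.

I do expect the HCD fragments to undercount, perhaps down to zero. If I blamed that on positive mode as a whole, I might discard useful precursor masses or order a needless second analysis.

For trimmed chondroitin sulfate glycopeptides, gentle source loss appears limited, and a single positive run gives the peptide by HCD and the sulfate total by precursor mass. I can only suspect the same here, since heparan sulfate also has N-sulfates, which are especially labile.

I will pilot positive mode alone, with MS1 at 120,000 resolution, and calculate compositions using heparan sulfate building blocks. Then I will overlay precursors spaced by 79.9568 Da. Distinct elution times would support real glycoforms, while matching profiles would suggest source fragments. If those are substantial, I will soften the source, repeat the run and give the group the first counts as minimums.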